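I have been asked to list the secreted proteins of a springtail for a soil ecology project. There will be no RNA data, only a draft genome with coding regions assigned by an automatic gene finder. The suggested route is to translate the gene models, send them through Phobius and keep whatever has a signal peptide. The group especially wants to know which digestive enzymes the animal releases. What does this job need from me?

These proteins will come from a genome, but their starts are still predictions, and the list depends on how Phobius reads each N-terminus. With TransDecoder proteins from ribbon worms, some toxin-like candidates get an early transmembrane helix where a signal peptide is expected, and a single filtering pass loses them. My own view is that the start has usually been put too far upstream, leaving the signal peptide so far inside the sequence that it looks like a membrane segment. I can imagine a gene finder doing the same, so I will not assume that the springtail is safe.

First, I will run Phobius on everything and save the positives. Before removing anything, I will make a separate file of proteins with a helix near the N-terminus and no signal peptide. Any that resemble secreted digestive enzymes deserve particular attention.

Next comes the step that matters most. For each protein in that file, I will find the methionine closest to the helix, drop all the residues ahead of it and run Phobius on what remains. I will keep the gene identifier, both start positions and both calls, so that anyone can undo my edits.

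A new signal peptide call will not prove that I have improved the list. I might simply have made a real membrane anchor look cleavable, and I am working with a different animal and no preselection by homology. I will therefore take a sample of the proteins whose calls switch and align them with curated homologs, asking whether those homologs are secreted and whether they begin near my chosen methionine.

If both hold, I will build trimming and rerunning into the pipeline before the filter, and hand over the original positives together with the recovered proteins, described as putatively secreted.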